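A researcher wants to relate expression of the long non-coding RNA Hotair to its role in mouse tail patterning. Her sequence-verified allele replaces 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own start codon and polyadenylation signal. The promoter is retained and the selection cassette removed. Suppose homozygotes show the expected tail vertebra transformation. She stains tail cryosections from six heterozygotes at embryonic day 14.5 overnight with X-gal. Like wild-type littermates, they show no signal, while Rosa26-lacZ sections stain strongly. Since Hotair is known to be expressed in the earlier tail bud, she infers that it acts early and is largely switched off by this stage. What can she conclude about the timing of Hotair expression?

The quantity of interest is Hotair RNA, but the readout is β-galactosidase activity. For one to report the other, the modified locus must be transcribed normally, and its RNA must be processed, exported and translated into enough enzyme to stain.

The last step is reasonably secure. Strong Rosa26-lacZ staining shows that the processing and reagents work, and six animals make an individual failure unlikely. However, Rosa26 produces a different, well-expressed transcript, so it does not establish sensitivity to one copy of a weakly expressed gene.

Transcription is less certain. Removing the selection cassette eliminates its interference, and the promoter remains, but the deleted 2.3 kb may contain regulatory elements needed in the tail.

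Even normal transcription need not yield enzyme. Because the insertion begins within exon 1, the message starts with a piece of non-coding RNA that has not been selected to serve as a translation leader. Ribosomes scanning from the cap meet this sequence first. Any upstream AUG could divert them into a short or out-of-frame reading frame, and could also trigger decay of the message. The retained sequence might alternatively favour nuclear retention. Giving lacZ its own start codon and polyadenylation signal excludes neither risk, and sequence verification establishes only that the allele was built as designed.

The vertebral transformation does not resolve this, because it results from disrupting the locus whether or not any enzyme is made. Nor does the known tail bud expression, which concerns the native RNA. No stated observation shows this reporter staining at any age, so a reporter that never works would give the same result as a gene that switches off.

She can therefore conclude only that the allele gives no detectable β-galactosidase activity in these sections at day 14.5. Early action remains plausible, but shutdown has not been shown. To establish the timing, she should detect native Hotair RNA by in situ hybridisation in wild-type day 14.5 tails, with earlier tail buds processed alongside as the positive control.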